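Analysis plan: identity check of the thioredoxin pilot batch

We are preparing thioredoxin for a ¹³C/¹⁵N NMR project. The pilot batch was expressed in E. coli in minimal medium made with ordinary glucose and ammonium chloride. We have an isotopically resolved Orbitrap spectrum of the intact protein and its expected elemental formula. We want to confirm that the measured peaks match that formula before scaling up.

The usual first step is to overlay a pattern from MATLAB's isotopicdist, and we will do that. The function can misplace protein peaks by more than 15 ppm when only its abundances are edited to nearly full ¹³C/¹⁵N enrichment, which calls for a direct centroid calculator such as emass. This batch grew on ordinary nutrients, so it has the natural abundances that the function was designed for. We will enter the formula, keep the default abundances, convert the masses to the observed charge state, and compare peak positions and heights.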